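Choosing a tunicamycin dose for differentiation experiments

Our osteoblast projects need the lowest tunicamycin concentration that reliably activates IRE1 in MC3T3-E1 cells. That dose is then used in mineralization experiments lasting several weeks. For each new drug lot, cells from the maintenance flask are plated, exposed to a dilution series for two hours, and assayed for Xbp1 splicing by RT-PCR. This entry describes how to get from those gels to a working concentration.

The usual shortcut is to plate in the morning, dose after four hours and choose the first concentration that exceeds vehicle, but this puts the harvest at the height of a response to plating. MC3T3-E1 cells splice Xbp1 as they attach and spread, most strongly at around 6 hours. The raised background can conceal low doses and lead you to choose too much drug for weeks of work. Subtracting vehicle does not reliably rescue the curve, because the responses may not add near saturation.

1. **Seed at least 24 hours before dosing.** This step matters most, because splicing is back at baseline by then. Visible attachment does not show recovery, and EDTA dissociation is no substitute because it produces similar splicing.
2. **Allow for about one doubling a day.** The wells must still be subconfluent at harvest.
3. **Prepare a reference culture a day earlier.** Subconfluent cells undisturbed for about 48 hours show what resting splicing looks like.
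4. **Match and record the plate type and time since seeding.** Both influence the background, so differences could be mistaken for differences between lots.
5. **Harvest all doses and vehicle together.** Include cells given 2 mM DTT for 6 hours, so that an inactive lot can be distinguished from a failed assay.
6. **Amplify across the 26-nucleotide intron and calculate S/(S + U).** S and U are the spliced and unspliced band intensities. Log vehicle fractions with the fold changes, since ratios alone hide a high baseline.
7. **Compare vehicle with the reference before choosing a dose.** If vehicle is higher, repeat with longer recovery. Otherwise, take the lowest concentration that reproducibly exceeds it.

Recovery between 9 and 24 hours has not been mapped. To justify a shorter wait, or when changing surface or line, sample untreated cells at 3, 6, 9 and 24 hours and at the proposed dosing time, in three independent experiments. Dose only after splicing has fallen back to the reference level.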